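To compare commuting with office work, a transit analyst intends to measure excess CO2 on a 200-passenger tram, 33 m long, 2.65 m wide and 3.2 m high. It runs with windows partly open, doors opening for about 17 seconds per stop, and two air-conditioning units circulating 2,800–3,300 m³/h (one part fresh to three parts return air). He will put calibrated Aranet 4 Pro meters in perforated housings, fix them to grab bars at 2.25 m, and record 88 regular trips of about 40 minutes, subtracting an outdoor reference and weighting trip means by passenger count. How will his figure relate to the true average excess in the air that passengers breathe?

His figure should be close to the true average excess that passengers breathe, and good enough for a comparison with office work.

Passengers do bunch together, which raises the question of whether the meters could sit in unrepresentative pockets of air. To distort the result, such pockets would have to be strong and lie consistently at, or away from, the meters over many trips. The tram holds roughly 280 m³, so the air-conditioning circulates a cabin's worth of air about every five to six minutes, or roughly seven times per trip. Three quarters of that flow is return air, which blends the breath of many passengers and redistributes it. Body heat, passenger movement, open windows and door openings stir the air further. Some differences along the tram will remain, but they should be modest and will partly average out as crowding shifts over 88 trips.

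At 2.25 m the meters are above people's heads, clear of direct exhalation but within the same circulating air. The perforated housings let that air through, and a response time of a few minutes is short compared with a 40-minute journey.

Subtracting the outdoor reading isolates the CO2 added on board, while weighting by passenger count gives busy trips the larger share they have in people's actual exposure. He can go ahead with the measurements as planned.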